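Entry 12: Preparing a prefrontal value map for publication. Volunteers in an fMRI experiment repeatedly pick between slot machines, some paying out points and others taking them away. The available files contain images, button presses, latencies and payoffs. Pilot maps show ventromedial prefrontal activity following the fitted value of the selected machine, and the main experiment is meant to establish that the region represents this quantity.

The usual analysis modulates cue onset by chosen value alone, which lets it absorb activity related to confidence, its unmeasured correlate. Latencies are no substitute for asking.

To fix this, have volunteers rate their chance of having picked the better machine (50–100%) before every payoff. Put rating and value on one cue regressor, pooling gains and losses, with orthogonalisation disabled. Z-score both per participant and run, never per condition, which would erase the higher confidence for gains. Compare the coefficients in an independently defined region. Report value coding beyond confidence only if value remains significant, although failure does not prove absence.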